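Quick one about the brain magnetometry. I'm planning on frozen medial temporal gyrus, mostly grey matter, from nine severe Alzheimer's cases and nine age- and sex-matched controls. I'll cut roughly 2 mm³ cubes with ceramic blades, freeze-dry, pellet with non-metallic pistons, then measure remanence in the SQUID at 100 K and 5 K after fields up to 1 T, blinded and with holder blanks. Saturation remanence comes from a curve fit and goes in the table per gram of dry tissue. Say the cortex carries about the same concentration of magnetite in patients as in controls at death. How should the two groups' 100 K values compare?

At 100 K, ferritin's iron cores are well above their blocking temperature and hold essentially no remanence, so your signal comes mainly from blocked magnetite or maghemite. Saturation remanence per gram should therefore track their concentration, provided the grains are similar in both groups. Grains below very roughly 15 to 20 nm will be missed, but a substantial share of the magnetite mass would have to shift across that threshold in patients to separate the groups. Nothing in your premise suggests that.

The dry-weight denominator could also matter, since severely affected cortex may hold more water. As a rough illustration, 84% water in patients against 82% in controls would turn equal wet-weight concentrations into a 12% excess per dry gram. A twofold excess would need about 91% water, which is implausible for these samples. Much of the atrophy is loss of whole tissue volume, and the remaining bias should be small beside the variation between donors. Weighing before and after drying will show its size.

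I'm assuming you will pool many cubes per pellet. A single 2 mm³ cube gives only roughly 0.4 mg of dry tissue, probably too little to measure, so use enough to stand well clear of the holder blank.

The two groups should have about the same 100 K saturation remanence per gram of dry tissue, with overlapping individual values. Any offset from drying is unlikely to be distinguishable with nine donors per group.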